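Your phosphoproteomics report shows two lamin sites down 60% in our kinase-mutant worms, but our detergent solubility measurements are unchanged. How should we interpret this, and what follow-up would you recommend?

The two results are compatible. Most likely, these sites depend partly on the kinase, but losing that much phosphorylation is not enough to change solubility, because other sites or kinases compensate. The lamina could still be affected, since residual phosphorylation may allow extraction without supporting lamin's normal shift from rim to nuclear interior at meiotic entry. Alternatively, a change confined to a few cells, such as early meiotic nuclei, could be hidden in a bulk measurement, or the extraction could be too harsh to reveal a modest shift. The data do not yet show that the kinase acts directly.

First, confirm that the decrease holds across replicates after normalization to total lamin, and that both sites are confidently localized. Check that the mutants have comparable germlines and embryo numbers, since tissue composition can mimic a phosphorylation change. Also remember that a 60% drop could mean occupancy falling from just 5% to 2%.

For follow-up, I'd measure the background-subtracted rim-to-interior ratio of tagged lamin in unextracted gonads, using single equatorial confocal planes. Divide each gonad's transition zone average by its mitotic average. Wild type should fall below 1, and a mutant value nearer 1 suggests impaired loosening, though there is no established cutoff. Alongside, extract dissected gonads at three detergent concentrations and score by stage, using about ten gonads per condition in three runs. Include buffer-only controls and, if available, a resistant control such as chk-2. A solubility shift would implicate assay sensitivity.

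The decisive test is to mutate both endogenous sites to alanine and score the ratio, solubility, meiotic progression and embryo viability. A stronger phenotype would suggest that residual phosphorylation was protecting the kinase mutant, while normal results throughout would point to redundant or dispensable sites.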